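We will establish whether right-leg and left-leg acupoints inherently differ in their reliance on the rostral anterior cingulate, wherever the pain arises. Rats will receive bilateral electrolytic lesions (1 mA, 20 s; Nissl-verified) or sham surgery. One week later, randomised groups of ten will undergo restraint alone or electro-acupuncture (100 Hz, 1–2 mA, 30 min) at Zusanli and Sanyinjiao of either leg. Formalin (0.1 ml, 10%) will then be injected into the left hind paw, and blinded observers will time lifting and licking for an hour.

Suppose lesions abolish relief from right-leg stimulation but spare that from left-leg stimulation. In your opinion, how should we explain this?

Formalin always goes into the left paw, so right-leg stimulation is always contralateral to the pain and left-leg stimulation always ipsilateral. That confounds the very comparison you want. Left-leg stimulation enters the same side of the lumbar cord as the formalin input and could inhibit it segmentally, without the cingulate. Relief from the opposite leg would depend more on supraspinal circuits and descending inhibition, which the lesion could interrupt. I would favour this explanation, and the result cannot establish an inherent right–left difference. Add matching groups with formalin in the right paw. If lesion sensitivity switches to left-leg stimulation, position relative to the pain matters; if it stays with the right leg, inherent asymmetry gains support.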